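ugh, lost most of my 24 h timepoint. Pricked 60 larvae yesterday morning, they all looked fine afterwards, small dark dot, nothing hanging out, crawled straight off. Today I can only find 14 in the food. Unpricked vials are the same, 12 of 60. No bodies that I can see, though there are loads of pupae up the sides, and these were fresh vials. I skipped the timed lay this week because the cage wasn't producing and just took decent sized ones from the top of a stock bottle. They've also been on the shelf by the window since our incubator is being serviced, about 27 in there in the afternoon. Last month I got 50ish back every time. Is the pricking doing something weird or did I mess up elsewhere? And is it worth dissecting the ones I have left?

Your larvae almost certainly pupated. The vials were fresh, so those pupae are your animals, and losing the same number from the unpricked vials clears the pricking. Big larvae from the top of a stock bottle are mostly at or near wandering, with only hours to go, and 27 degrees hurries them along. Count the pupae, including any in the food or by the plug. About 35 to 45 per group would bring you back to your usual recovery.

I wouldn't dissect the remainder for data. They're a mix of the youngest, the slowest and those about to pupariate, and ecdysone changes the fat body, haemocytes and immune gene expression enough that they won't compare with last month's. Use them for practice or to test a stain.

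For the repeat, go back to a 4 h lay and prick at about 72 to 80 h after laying at 25 degrees, so they're still feeding a day later. Get them away from the window, since sunlit vials can run well above room temperature. Borrow incubator space if you can, or use a polystyrene box somewhere steady with a thermometer inside.

To revive the cage, use flies about 3 to 7 days old and give them two days on fresh yeast paste. If it still sulks, let adults lay in yeasted vials for 4 to 6 h and tip them out. In a pinch, dig smaller third instars out of the food itself and check that they have full guts after feeding on blue dyed food. That staging is rougher, so prick extra and record pupae at collection.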